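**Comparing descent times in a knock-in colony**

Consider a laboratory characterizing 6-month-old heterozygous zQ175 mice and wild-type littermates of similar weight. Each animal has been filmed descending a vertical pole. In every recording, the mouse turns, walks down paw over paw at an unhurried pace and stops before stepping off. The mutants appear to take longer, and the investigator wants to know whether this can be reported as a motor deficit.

Descent time becomes misleading when an impaired animal can save time by sliding, failing to brake or rushing to escape a height. These are the proposed, though untested, reasons why BACHD mice aged 2 to 12 months and young N171-82Q mice can finish ahead of controls despite rotarod deficits.

Here, every animal walks down and stops under its own control. Nothing is shortening the times artificially, and slower descent is the expected direction for heterozygous zQ175 mice at this age. The ordinary comparison is appropriate.

1. Confirm that both groups had the same procedure. A suitable one starts mice head-up on a rough rod, 15 mm wide and 80 cm long, with training on one day and five trials, at least 30 minutes apart, on the next.
2. Extract starting latency, turning time and total time, so that a late start can be distinguished from slow movement.
3. Average each animal's four shortest trials. State that neither genotype slid or fell, so no trials were excluded for those reasons.
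4. Compare genotypes with a two-sided test, treating the mouse as the unit. Restricting mutants to within two standard deviations of mean wild-type weight should change little in these similarly sized groups.
5. Present the result beside any rotarod, beam slip, climbing and weight-adjusted grip data.

If the difference holds, report it as slowed motor performance. A successful treatment would then shorten times toward wild-type values. Such an experiment needs roughly 16σ²/(fΔ)² animals per group for 80% power at a two-sided alpha of 0.05, using each sex's standard deviation σ, genotype gap Δ and anticipated fraction rescued f.

Pole findings in Huntington's models vary among laboratories, so check the direction and the footage again whenever the age, line or apparatus changes.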